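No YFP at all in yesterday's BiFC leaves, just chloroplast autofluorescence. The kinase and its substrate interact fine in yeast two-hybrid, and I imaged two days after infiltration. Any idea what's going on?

My best bet is that one fusion isn't accumulating, or that the YFP halves are on ends where they can't meet. Without a positive control in the same leaves, though, you can't yet exclude a failed infiltration or wrong settings.

1. Expression may be poor. Use fresh Agrobacterium cultures at an OD600 of about 0.3 each in 10 mM MES pH 5.6, 10 mM MgCl2 and 150 µM acetosyringone. Include a p19 strain, rest the mixture for two to three hours, and infiltrate young, expanded leaves. Check that both fusions are in frame, with no stop codon before a C-terminal tag.

2. The tags may be badly placed. Try each half on both ends of each protein, which gives eight combinations. If the kinase is myristoylated or has a signal peptide, leave its N terminus free. For a receptor kinase, the tag must face the cytosol.

3. The imaging may be off. Excite at 514 nm, collect at about 525 to 560 nm, and focus on the lower epidermis. If the field is packed with chloroplasts, you're probably too deep, in the mesophyll.

4. Phosphorylation may release the substrate quickly or trigger its degradation. A kinase-dead version, with the ATP-binding lysine mutated, often holds on better. If the substrate disappears only with active kinase, try 50 µM MG132 for four to six hours before imaging.

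Look at the same plants again today, since signal can be stronger on day three, and freeze some leaf discs. Blot for both fusions using their epitope tags or a polyclonal GFP antibody, as monoclonals often recognize only one half.

Next time, include full-length YFP and a known BiFC pair on the same leaf. Dark controls point to infiltration or imaging, a missing band to expression or stability, and two good bands to geometry or a fleeting interaction. If all orientations stay dark, switch to split luciferase or co-immunoprecipitation with the kinase-dead version.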